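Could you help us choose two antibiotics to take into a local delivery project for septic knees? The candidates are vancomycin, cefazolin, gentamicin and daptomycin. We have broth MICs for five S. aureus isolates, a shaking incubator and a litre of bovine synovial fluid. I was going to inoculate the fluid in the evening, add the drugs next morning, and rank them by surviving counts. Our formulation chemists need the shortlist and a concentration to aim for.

S. aureus aggregates keep growing in synovial fluid, so the hour you dose decides what your drugs face. Shaken cultures reach 5–30 µm at about 6 hours and form visible clumps by about 9. Infected joints can contain either. An overnight culture would probably rank your candidates against clumps alone, and the order may differ for smaller aggregates.

1. Set two size targets. Inspect any available aspirates whole for clumps, then stain with SYTO 9 and measure each aggregate's widest span by confocal microscopy. Otherwise, use 5–30 µm and visible clumps. That range rests on little patient evidence and is no clinical limit.
2. Pilot every isolate and fluid lot in your assay plates at 10^5 CFU/ml, 37°C and 200 rpm, imaging before, at and after 6 hours. Labs get mixed results, and some setups clump within 1–2 hours, so verify my timings.
3. Dose one set when most cells occupy 5–30 µm aggregates and nothing is visible, restarting with a shorter incubation if it clumps. Dose the other once you see clumps. Add an equal volume of double-strength drug in synovial fluid. Never judge readiness by poor killing, which presupposes the answer.
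4. Count parallel wells at each dosing time. Disperse with 5 minutes of bath sonication and 30 minutes of proteinase K (100 µg/ml, 37°C), confirm by Gram stain, and cross-check against a resazurin standard curve.
5. At matching loads, include broth and synovial fluid dosed at inoculation. The latter models prophylaxis, while preformed aggregates model treatment.
6. After 24 hours, centrifuge the plates and read MICs. Disperse again and plate to find the concentration killing 99.9% of the load at dosing.

Shortlist drugs that perform well at both sizes, and give your chemists the higher killing concentration as a provisional target.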